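Two fragments of the cell-death protein gasdermin D can run near 30 kDa in blots of infected cells, and only one matches the pore-forming form. Different antibodies recognise both, so their agreement hides the overestimate. A second test cannot separate things that both pass it.

Users bring our facility a similar problem.

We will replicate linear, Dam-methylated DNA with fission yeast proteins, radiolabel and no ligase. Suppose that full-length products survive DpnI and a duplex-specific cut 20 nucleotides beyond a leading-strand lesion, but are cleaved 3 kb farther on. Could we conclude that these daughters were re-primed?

You could not, since two species might satisfy both criteria and be counted as one. Your digests resemble the two antibodies. With budding yeast proteins, some lagging-strand daughters resist the near cut, for unknown reasons, and are duplex farther on. Yours may do likewise, exaggerating restart.

We recommend three different sites staggered from about 20 to 85 nucleotides. Budding yeast gaps can exceed that distance, but yours need calibrating. Add the enzymes cumulatively and examine the surviving band in a denaturing second dimension. Re-primed daughters should yield stalled and restart strands, whereas contaminants should yield Okazaki fragments of a few hundred nucleotides. Keep the shortest window that removes those fragments and preserves both leading-strand products.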